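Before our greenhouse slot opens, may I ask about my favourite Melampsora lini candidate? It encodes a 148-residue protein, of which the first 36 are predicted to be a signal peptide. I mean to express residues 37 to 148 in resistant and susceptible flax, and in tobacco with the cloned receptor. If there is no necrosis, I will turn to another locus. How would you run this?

Don't let residues 37 to 148 decide it alone. A recognised rust effector cut at its predicted boundary can be almost or entirely silent in both your hosts, despite causing strong necrosis uncut. Your prediction is also longer than the typical 15–30 residues.

From the complete coding sequence, make residues 1–148, 21–148, 27–148 and 33–148, plus the form a second predictor suggests. Keep 37–148 in the set, as full length can itself fail in flax. Add an in-frame start codon to each truncation, preserve the stop, and use one 35S backbone.

Resuspend Agrobacterium to OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. Read both flax lines 8–10 days after infiltration. In tobacco, use a 1:1 mix with the receptor culture, alongside effector alone, and read on day 5.

Should 37–148 stay blank while others work, repeat it beside the closest active form, where a lasting difference points to the cut. Stay with this locus if any form produces necrosis only when the resistance gene is present.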